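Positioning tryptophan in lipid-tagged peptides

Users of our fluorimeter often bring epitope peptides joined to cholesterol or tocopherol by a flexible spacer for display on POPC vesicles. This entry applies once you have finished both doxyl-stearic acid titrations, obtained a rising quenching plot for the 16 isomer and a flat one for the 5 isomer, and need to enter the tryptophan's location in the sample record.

1. Record "depth not determined," because 16-doxyl can probably reach surface residues. That mechanism is unconfirmed, so check that both probes were incorporated.
2. Fit I₀/I = 1 + Ksv[acrylamide] with and without vesicles, where I₀ is unquenched intensity. Burial sharply lowers Ksv by excluding this water-soluble quencher.
3. Overlay the buffer and vesicle spectra, because buried tryptophan usually emits at shorter wavelengths.
4. Verify binding with di-8-ANEPPS, since dissolved peptide mimics surface exposure.
5. Enter "surface" for bound, accessible peptide. Reserve "buried" for strong protection with a blue shift, since either alone can mislead.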